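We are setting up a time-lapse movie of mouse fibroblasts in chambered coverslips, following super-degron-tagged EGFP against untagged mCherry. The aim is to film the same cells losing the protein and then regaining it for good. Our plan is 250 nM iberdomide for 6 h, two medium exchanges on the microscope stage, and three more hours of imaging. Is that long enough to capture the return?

Best answer: Your movie would end on a misleading rise. At 100 nM and above, expect fluorescence to increase at 3 h after washout and then retreat by 6 h, which a second exchange does not prevent. Cut the iberdomide to about 10 nM. Degradation is nearly as rapid, even with ordinary mouse cereblon, and roughly 70% of the signal should return within 3 h and persist. Track background-corrected EGFP/mCherry relative to an identically washed vehicle chamber, and confirm that the 6 h and 24 h frames hold near or above the 3 h level.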